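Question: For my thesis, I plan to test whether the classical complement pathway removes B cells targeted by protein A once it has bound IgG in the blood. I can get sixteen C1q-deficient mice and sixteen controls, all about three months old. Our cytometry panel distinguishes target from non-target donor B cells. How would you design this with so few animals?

Best answer: Start from the fact that your mice have lacked a gene all their lives. Biological systems are interconnected enough that one lesion often produces a second deficit, which is then mistaken for the first. In Drosophila, a mutation attributed to one protein can lower another encoded on the same transcript, so some of the defects belong to the neighbour.

Your neighbour is the host's IgG. If C1q deficiency changes it, as is suspected, protein A may form poorer complexes and complement will seem necessary when it isn't.

Supply the same IgG to everyone, because even mice with matching totals may differ in the subclasses that count. Use four groups of eight, with protein A or vehicle for each genotype. Inject 1 mg of polyclonal human IgG from a single batch intraperitoneally, transfer cells after 24 hours, and challenge four hours later. At 72 hours, calculate depletion within each genotype as 1 − (treated target recovery / mean vehicle recovery). Argue for a direct role of C1q only if the knockouts still fall short.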